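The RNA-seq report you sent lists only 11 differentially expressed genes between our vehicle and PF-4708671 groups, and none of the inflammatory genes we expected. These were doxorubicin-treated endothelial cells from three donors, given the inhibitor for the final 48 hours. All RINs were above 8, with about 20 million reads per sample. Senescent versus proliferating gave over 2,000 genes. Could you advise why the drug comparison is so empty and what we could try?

My best bet is that donor variation is hiding a modest drug effect. Your RNA quality and depth are fine, and senescence is a large enough change to show through regardless. I'd check these in order:

- The analysis may be underpowered. Make sure the model includes donor (~ donor + treatment in DESeq2), plot each donor's IL6, CXCL8 and CCL2 fold changes, and run GSEA on the full ranked list with the Hallmark inflammatory and TNF/NF-κB sets. Consistent small decreases would justify at least five or six donors.
- The inhibitor may not have worked well enough. PF-4708671, usually used around 10 µM, favours S6K1, so S6K2 can compensate. Blot phospho-S6 Ser240/244, since S6K1 Thr389 phosphorylation can rise with this drug.
- Even a working inhibitor may do much less than S6K knockdown or mTOR inhibition. LY2584702 suppresses phospho-S6 in RAS-senescent fibroblasts but lowers IL1A and IL1B only slightly. Your drug and cells may differ.
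- Treatment may have been too late or brief for an established SASP. Start at doxorubicin washout and refresh every two days for seven to ten days.
- The effect may be on protein, as this pathway regulates translation. Measure secreted IL-6 and IL-8, normalised to cell number.

Do the reanalysis first, also confirming that your expected genes rose with senescence. Before sequencing again, run a small qPCR and ELISA pilot comparing early and late treatment, with 20 nM rapamycin alongside. If phospho-S6 falls but only rapamycin lowers cytokines, try S6K1/2 knockdown to test whether S6K matters in these cells, since a weak drug response doesn't rule that out.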